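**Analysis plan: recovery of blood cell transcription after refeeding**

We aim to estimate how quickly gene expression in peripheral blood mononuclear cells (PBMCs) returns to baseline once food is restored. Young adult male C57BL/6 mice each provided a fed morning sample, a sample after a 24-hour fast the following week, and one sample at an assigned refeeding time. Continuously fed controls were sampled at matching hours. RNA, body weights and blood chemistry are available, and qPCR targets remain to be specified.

**Markers.** Recovery can be timed only for genes that fasting has moved. We will use Srebf1, Insig1 and Scd1, which should fall as declining insulin represses the SREBP-1 pathway. We will not require induction of the human PPARα markers. In mouse PBMCs at 24 hours, Cpt1a and Slc25a20 do not clearly rise, which could be mistaken for immediate recovery, and Plin2 moves downward.

**Pilot.** Because results from other groups are mixed, we will first check direction, effect size and fed detectability in a subset.

**Calculation.** ΔCt will be target Ct minus mean reference Ct. Subtracting each animal's fed ΔCt will give ΔΔCt, and relative expression will be 2^(−ΔΔCt).

**Condition for proceeding.** All three genes must fall at group level. Fasting must also be evident from reduced glucose and insulin, β-hydroxybutyrate around 1 mM and approximately 13% weight loss. Unchanged Cpt1a or lower Plin2 will not trigger exclusion. An unchanged SREBP-1 panel will prompt review of baseline feeding, detection limits and cell composition.

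**Outcome.** We will estimate when each repressed transcript returns to the level in time-matched fed controls.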